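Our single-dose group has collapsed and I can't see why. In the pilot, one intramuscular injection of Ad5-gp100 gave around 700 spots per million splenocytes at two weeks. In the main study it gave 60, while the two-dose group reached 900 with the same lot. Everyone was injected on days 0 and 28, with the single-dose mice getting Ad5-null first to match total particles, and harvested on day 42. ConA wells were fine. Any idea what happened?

The Ad5-null injection is by far the likeliest cause. It gave those mice four weeks to develop neutralising antibodies and T cells against Ad5, so their only gp100 dose was probably largely cleared before it could prime. Your pilot mice were vector-naive, and the two-dose mice were primed to gp100 before anti-vector immunity arose. Their 900 spots and the good ConA wells argue against a bad lot or assay.

The quickest check is Ad5 neutralisation or an anti-Ad5 ELISA on any serum saved from before the day 28 injection. Terminal serum won't discriminate, because every vector recipient will be positive by then. Also check the day 28 dosing records and vial handling, since a bad aliquot is the only serious alternative, and the two-dose group could have hidden it by responding to the first injection alone.

For the repeat, give the single-dose group formulation buffer on day 0 and Ad5-gp100 on day 28, then harvest on day 42. The effect of prior Ad5 varies between labs, so run a small Ad5-null-first group alongside to confirm the explanation. A group vaccinated only on day 0 would show whether the second dose adds anything. If you must match total particles, give the Ad5-null on day 28, after a day 0 vaccination.

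Don't report 900 versus 60 as a boosting effect. Your pilot's 700 suggests that the real gain may be small.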